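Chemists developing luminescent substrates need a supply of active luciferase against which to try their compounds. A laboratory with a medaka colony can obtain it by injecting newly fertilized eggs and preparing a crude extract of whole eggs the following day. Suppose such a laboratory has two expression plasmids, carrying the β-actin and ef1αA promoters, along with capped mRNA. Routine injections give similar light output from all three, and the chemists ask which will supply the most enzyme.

The best choice is the ef1αA plasmid, injected into the yolk. This pairing can be expected to give about 3.5 times the activity of cytoplasmic delivery.

Medaka workers customarily inject the cytoplasm because little material travels from yolk to embryo. An extract of the entire egg, however, also recovers protein made outside the embryo. Moreover, equal performance in the cytoplasm does not predict performance in yolk. There, β-actin output drops somewhat and mRNA output changes little, leaving ef1αA about fivefold ahead of the other promoter. Strong expression in the yolk syncytial layer is a possible but unproven explanation.

The preparation has five stages.

1. Build a Ds plasmid in which ef1αA drives the luciferase, fused to EGFP if the enzyme tolerates it.
2. Combine plasmid at 10 ng/µL with Ac transposase mRNA at 100 ng/µL. Much less DNA lowers expression, and twice as much kills extra eggs for no benefit.
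3. Set one-cell eggs in wells in any orientation, and inject 2–4 nL into each yolk. Use about a quarter more eggs than normal, since roughly a third will die.
4. Hold the eggs at 28°C and collect them at one day, before activity declines. Nearly all survivors should fluoresce, chiefly in the yolk.
5. Homogenize the fluorescent eggs, yolk included, beginning with 40 per 50 µL of buffer. Clear the extract and assay it beside extract from uninjected eggs.

After losses, the return per injected egg is about threefold. Support for this figure is narrow, and it may differ with the enzyme or strain. To verify it, try each construct at both sites and multiply activity per positive egg by the surviving and positive fractions. Counting green eggs cannot rank the options, because poor producers also glow. Other species and promoters need fresh testing, and germline work still calls for cytoplasmic injection.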